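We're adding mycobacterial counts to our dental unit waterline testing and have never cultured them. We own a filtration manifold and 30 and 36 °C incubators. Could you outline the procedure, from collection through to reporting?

Use membrane filtration onto selective agar. Collect 250 mL per line, plus source water, in sterile thiosulfate bottles, chill, and process within 24 hours.

Filter 1, 10 and 100 mL in duplicate through 0.45 µm membranes, adding sterile buffer to small volumes. Spread 0.1 mL too, since counts can be high. NTM Elite agar avoids decontamination. Alternatively, use Middlebrook 7H11 with OADC after treating samples with 0.005% cetylpyridinium chloride for 30 minutes, accepting some losses. Prefer the selective agar for lines with high heterotrophic counts, where other organisms may survive treatment and dominate antibiotic-free plates.

Incubate one bagged set at each temperature, reading weekly for six weeks, alongside a blank and a Mycobacterium fortuitum spike. Working in a biosafety cabinet, count and acid-fast stain each colony type and send representatives for identification.

Report confirmed CFU/mL with the method and detection limit. There is no agreed mycobacterial limit, but flag M. abscessus promptly.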